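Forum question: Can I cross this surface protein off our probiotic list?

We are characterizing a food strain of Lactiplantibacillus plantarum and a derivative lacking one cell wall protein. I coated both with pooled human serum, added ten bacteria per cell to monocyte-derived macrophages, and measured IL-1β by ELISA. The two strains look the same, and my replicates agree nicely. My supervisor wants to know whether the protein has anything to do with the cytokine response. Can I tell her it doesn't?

Best answer: Not yet. You matched the bacteria you added, but the macrophages may have eaten more of the mutant, especially after serum coating. If release scales with ingested bacteria, twice as many at half the potency gives the same reading, however good your replicates are.

Here is what I would run.

1. Put both strains, with and without serum opsonization, in one experiment. Serum can itself lower IL-1β, even while raising uptake. Plate the inocula and compare growth in your assay medium.
2. Spin the bacteria briefly onto the cells and wait about 30 minutes. Add antibiotics for about an hour, having confirmed that they kill both strains outside cells.
3. Wash, lyse gently, and count colony-forming units (CFU). Percent uptake is 100 × intracellular CFU / inoculum CFU.
4. Leave sister wells in antibiotics, then take IL-1β and CFU from the same wells later. Percent survival is 100 × later CFU / initial intracellular CFU.
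5. Stain bacteria in one color before permeabilizing the macrophages and another afterward. Those with only the second color are inside. This catches quickly killed bacteria that plating misses.
6. Run every strain and serum combination with and without cytochalasin D, verifying by plating or staining that it stopped ingestion. Alternatively, titrate the inocula and compare at matched intracellular loads.

Your interpretation hangs on that last step, because bacteria outside cells can trigger IL-1β too. Extra mutant inside suggests a hidden contribution if the block lowers release or the mutant falls short at matched loads. If a verified block changes nothing, don't blame uptake. A deficit seen only without serum won't settle it, and dividing IL-1β by CFU assumes linearity.

If uptake, survival, and release all agree, tell her there is no detectable contribution at comparable load, although redundant stimuli could conceal one. Today you can say only that equal inputs of opsonized bacteria gave similar release, leaving the protein's role open.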